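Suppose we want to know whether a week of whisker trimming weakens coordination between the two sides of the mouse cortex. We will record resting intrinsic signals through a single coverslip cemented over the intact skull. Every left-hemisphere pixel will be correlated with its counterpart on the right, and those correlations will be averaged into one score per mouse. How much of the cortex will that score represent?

Most people would set the glass on one wet layer of cyanoacrylate and mask any flaws afterward. But that layer, like Metabond-like methacrylate used the same way, leaves permanent blind patches.

Let a fraction p of each hemisphere be hidden. A correlation needs both partners, so with independently placed patches the usable fraction is (1 − p)². Hiding a tenth of the pixels would cost about a fifth of the pairs. Longer recordings restore none of them, so p must be reduced at surgery.

UV-cured NOA61 leaves fewer patches. Put it on clean, dry bone, lower the glass, and remove bubbles under magnification, since each cured bubble adds to p. Shield the eyes and harden it at 310–330 nm for two to five minutes.

Not all labs find the same benefit, so estimate p blind in about three cadaver windows per method, accepting only differences beyond the within-method scatter. Connectivity mapping through NOA61 alone isn't established, so pilot that in live mice. Unless your present windows stay uniformly clear, build that pilot with NOA61.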